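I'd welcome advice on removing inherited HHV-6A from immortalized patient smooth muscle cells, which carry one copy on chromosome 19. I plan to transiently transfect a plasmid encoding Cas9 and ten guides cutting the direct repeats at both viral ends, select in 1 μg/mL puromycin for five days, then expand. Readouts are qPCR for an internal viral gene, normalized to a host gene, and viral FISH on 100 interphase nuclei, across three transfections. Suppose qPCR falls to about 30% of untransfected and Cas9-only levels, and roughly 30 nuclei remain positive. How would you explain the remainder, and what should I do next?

Let's put the two numbers side by side. We started with one copy per cell, and now have about 0.3 copies per cell and 30% positive nuclei. That fits roughly 70% of cells having lost the viral interior while the rest keep one copy.

Could the excised genome have reintegrated? It could occasionally, but to explain our remainder, a roughly 160 kb fragment would have to be recaptured in nearly a third of cells. Loss is by far its likelier fate. Could it linger unintegrated? Without replication it is diluted as we expand the culture, so it should contribute little, and a later passage would confirm that.

We are left with ordinary incomplete editing. Puromycin enriches for plasmid uptake, but some survivors express Cas9 too weakly or briefly, and others repair each cut locally before the intervening DNA is lost. So we would read the remainder as mostly virus still sitting on chromosome 19.

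Next, we should isolate single-cell clones, roughly seven in ten of which should be negative, and confirm them with several internal amplicons and FISH. We should also check the chromosome 19 end, where a residual direct repeat may remain. A second transfection could enrich the pool, although indels may have destroyed some guide sites. Metaphase FISH on a few positive clones would confirm the location if needed.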